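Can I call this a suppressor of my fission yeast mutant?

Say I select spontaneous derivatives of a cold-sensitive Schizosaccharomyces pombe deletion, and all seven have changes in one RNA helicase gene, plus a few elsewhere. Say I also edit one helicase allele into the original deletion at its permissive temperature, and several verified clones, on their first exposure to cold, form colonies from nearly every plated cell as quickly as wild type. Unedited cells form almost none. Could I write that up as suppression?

Selection enriches any mutation that helps under the assay conditions, whether or not it addresses the original defect. That is why seven hits out of seven would not be enough alone. In soft agar, for example, Listeria monocytogenes EGD-e acquires fliM mutations with or without an rsbX deletion, while the deletion's probable suppressors fall in various SigB-pathway genes. Someone holding only your variant list should sequence wild type grown under the same selection and look for convergence on a pathway.

Your edited clones would already answer the question, however. The helicase allele would be in the original background, separated from the other changes, with no previous cold selection. Prompt colony formation by nearly every cell cannot come from rare mutants arising on the plate, and agreement among several clones makes an accidental second mutation implausible. Whether or not that allele also benefits normal yeast in the cold, it would be enough to rescue your deletion.

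So yes, write it up as a suppressor, and present the edited clones as your main evidence.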